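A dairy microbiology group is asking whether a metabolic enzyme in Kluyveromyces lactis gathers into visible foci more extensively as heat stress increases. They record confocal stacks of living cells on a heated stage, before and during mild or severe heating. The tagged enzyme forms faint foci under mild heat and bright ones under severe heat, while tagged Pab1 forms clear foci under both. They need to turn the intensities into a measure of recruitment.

Dismissing the weak mild-heat signal as a preparation loss would discard a real difference. In fractionation, the signal equals the amount recruited multiplied by the fraction surviving lysis. That fraction can be small after mild stress, even when Pab1 pellets, which is the reason for crosslinking first.

These cells were measured alive, so the survival term drops out and fixation is unnecessary. After background subtraction, visible recruitment is simply fluorescence in foci divided by whole-cell fluorescence. Subtract each cell's value before heating and compare the temperatures directly.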